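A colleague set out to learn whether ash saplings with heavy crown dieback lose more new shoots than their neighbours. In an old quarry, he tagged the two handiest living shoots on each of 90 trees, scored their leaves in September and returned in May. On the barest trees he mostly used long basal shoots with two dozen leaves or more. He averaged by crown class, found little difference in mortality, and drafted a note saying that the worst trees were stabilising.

Averaging by crown class is the natural first move, but here it compares different kinds of shoot. The healthier trees supplied ordinary branches, while the barest supplied vigorous collar sprouts. One might expect leafy shoots near infected litter to fare worst, yet they can have far less necrosis and mortality. The apparent stabilisation may therefore come from where the tags went.

He should classify each shoot by origin and leaf count, provisionally treating more than 20 leaves as very vigorous. He should then repeat the crown comparison on ordinary shoots, report the vigorous ones separately, and keep the pooled result only as a sensitivity check. If the barest trees have too few ordinary shoots tagged, he needs another season using two reachable branch terminals per sapling.

Support for the sprout pattern is modest and its cause is unknown, so he should plot his own outcomes against leaf count. Even if none of n sprouts died, their mortality could be as high as about 3/n, or higher where they share trees. The claim of stabilisation should come out.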